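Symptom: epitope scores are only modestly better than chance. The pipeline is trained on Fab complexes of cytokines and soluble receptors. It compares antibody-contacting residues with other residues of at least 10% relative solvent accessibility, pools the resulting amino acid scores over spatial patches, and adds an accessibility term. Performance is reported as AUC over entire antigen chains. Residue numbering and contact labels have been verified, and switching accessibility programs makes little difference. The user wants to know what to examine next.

The 10% threshold removes the core from training, although the core is still present in the test. Patch scores normally get much of their strength from the compositional difference between a protein's inside and outside. With that removed, they rely on the faint difference between epitopes and ordinary surface. A threshold this high can cost several hundredths of AUC, and changing the exposure measure will not fully repair it.

To fix this, rebuild the table with all non-epitope residues as background, without filtering or matching by accessibility. Use log[p_epitope(a)/p_background(a)] for each amino acid a, with pseudocounts and reduced weights for redundant sequences. Retune the patch radius between 4 and 28 Å, and refit the exposure weight, using training data only.

To confirm the fix, run both tables on identical homology-separated folds, testing the patch sum, exposure and their combination. Calculate AUC per antigen, average within families and pair the comparisons by family. Retain the threshold only if it wins. Any improvement partly reflects better recognition of surfaces, so avoid presenting the new values as pure antibody preferences.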